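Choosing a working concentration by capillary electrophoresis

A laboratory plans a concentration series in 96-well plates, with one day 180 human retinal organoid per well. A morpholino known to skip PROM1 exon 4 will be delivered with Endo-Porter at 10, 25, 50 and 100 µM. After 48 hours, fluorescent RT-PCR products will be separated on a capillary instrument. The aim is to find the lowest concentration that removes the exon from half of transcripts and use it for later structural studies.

The resulting curve would overstate the concentration needed and could select a toxic one. In organoids of this age, skipping builds over four weeks, so a 48-hour series captures only the start of the response. Finer peak resolution cannot correct for that. Toxicity, meanwhile, increases from 25 µM upward. The experiment should be arranged as follows.

1. Restrict high concentrations to brief screens that identify active oligos. This oligo is already known to work, so that stage can be omitted. Any concentration that causes obvious early damage is excluded from structural work immediately.

2. Assign replicate wells to 10 µM morpholino with 6 µM Endo-Porter. Include age-matched wells with control morpholino and wells left untreated. Allow separate organoids for RNA and microscopy.

3. Dose weekly for four weeks, feeding all groups alike. Skipping also rises after a single dose, but it has not been settled whether this reflects delayed action or ongoing uptake from the medium. A plate washer that exchanges all the medium could therefore defeat a single-dose plan.

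4. Measure lactate dehydrogenase release throughout, relative to the untreated wells. The toxicity of repeated treatment at this age has not been established.

5. At week 4, run the RT-PCR and calculate the skipped peak area divided by the sum of the skipped and included areas, using an end-labelled primer so that signal reflects molecule number. Expect slightly more than half with weekly treatment, against about a third from one dose. These expectations come from a single oligo and stem cell line, so confirm them in the cultures at hand.

6. Examine structure at the same harvest, since outer segment shortening becomes clear only then.

Adopt weekly 10 µM as the working condition if it meets the target at week 4 without excess enzyme release, however small its peak at 48 hours.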